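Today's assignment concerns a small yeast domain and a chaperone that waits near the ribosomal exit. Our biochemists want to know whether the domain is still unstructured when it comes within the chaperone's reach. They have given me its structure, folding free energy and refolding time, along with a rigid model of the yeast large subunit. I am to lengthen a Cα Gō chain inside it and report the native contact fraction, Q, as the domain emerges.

My chief worry is manufacturing the structure they are asking about. Quick growth sounds conservative, since it leaves less time to fold. Yet residues that arrive before the chain has diffused down the tunnel appear to bunch together and gain contacts. My interval has to cover that transport even if real folding awaits release. Here is my order of work.

1. I will tune the contact energy to reproduce their folding free energy. Making it stronger could trap partly folded chains inside.

2. My first interval will be the real time per residue in yeast × (simulated refolding time / experimental refolding time). The result will be tiny, because these models can fold around 100,000 times faster than real proteins.

3. I will release finished chains and time their exit. An interval far shorter than this is a warning sign, though no more than that.

4. Most of my budget goes on running the chosen interval alongside one ten times longer, with about 40 independent trajectories each. I will overlay mean Q at every length, with standard errors across trajectories. If they disagree, the slower setting becomes the candidate and I repeat. I will accept the shortest interval that matches the slower curve, and retest before any acceleration.

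5. Should quicker growth give higher Q, I will slow down and examine the cause. Crowding predicts more residues in the tunnel at equal length, loss of the surplus contacts during a pause, and no surplus without the ribosome.

6. Before calling the domain unstructured, I will use stronger contacts to prepare partly folded states in the tunnel, then restore the calibrated energy. If they melt promptly, low Q reflects instability and more time would not help.

Crowding is an inference from sparse evidence, and the threshold probably shifts with friction and tunnel shape. I therefore cannot borrow an interval from a bacterial model, or conclude that chains crowd in living yeast.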